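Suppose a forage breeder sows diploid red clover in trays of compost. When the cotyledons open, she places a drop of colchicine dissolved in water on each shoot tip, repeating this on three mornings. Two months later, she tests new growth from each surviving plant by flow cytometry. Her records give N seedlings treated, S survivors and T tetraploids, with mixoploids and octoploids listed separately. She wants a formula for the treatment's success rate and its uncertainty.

Every tetraploid recovered either needed the drug or would have arisen without it. The expected yield is therefore p = b + d, where b is the yield under identical drug-free handling and d is the drug's net contribution. It follows that d = p − b.

When explants are shaken in liquid medium with solvent, b may rival a low treated yield. Its size is poorly known, so it must be measured by screening a matched solvent-only control for ploidy.

These seedlings, however, grew intact in compost and received an aqueous drop. That source of doubling is absent, and spontaneous tetraploids from diploid seed are rare. Thus b is approximately zero, and the usual estimate holds: d ≈ T/N.

A success requires both survival and doubling, so T/N = (S/N) × (T/S). Reporting both factors shows where plants were lost.

Each seedling contributes one outcome, making T approximately binomial. With y = T/N, the standard error is √[y(1 − y)/N]. She should report y as her success rate, using an exact binomial interval if T is small.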